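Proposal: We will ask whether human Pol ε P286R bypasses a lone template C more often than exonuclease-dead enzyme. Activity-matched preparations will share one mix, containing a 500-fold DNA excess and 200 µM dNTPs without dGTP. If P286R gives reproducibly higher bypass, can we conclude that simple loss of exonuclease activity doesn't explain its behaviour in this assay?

Review: Rebinding of stalled products is the obvious concern, but the 500-fold excess makes it rare.

Relying on one forced error can also mislead, since an error that evades correction hides the difference between having and lacking an editor. At C, wild-type Pol ε can match exonuclease-dead enzyme, mainly by inserting A, which may escape removal. Labs disagree, so anyone comparing that pair should check, using single A, G or T templates with high dNTPs and excess DNA.

Your reference, however, already lacks exonuclease activity. However freely wild type crosses C, losing that activity cannot explain exceeding an enzyme that has none. Run the experiment as written, and draw the proposed conclusion as a relative ranking under these conditions.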